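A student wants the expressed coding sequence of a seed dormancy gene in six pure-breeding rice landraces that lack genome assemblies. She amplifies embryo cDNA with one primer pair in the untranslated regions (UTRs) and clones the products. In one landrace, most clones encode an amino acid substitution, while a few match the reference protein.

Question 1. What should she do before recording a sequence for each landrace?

She should amplify all six with two non-overlapping 5′ UTR forward primers, one near the start codon and one farther upstream, each paired separately with the same reverse primer. She should clone all product sizes, sequence about twelve clones per reaction, and tally each reaction by coding and UTR sequence together. Next time, she should begin this way.

Question 2. Why is a clear majority insufficient in a pure-breeding plant?

Duplicated first exons can join the same downstream exons, so one homozygous locus can yield two messages. When their UTRs differ, a primer may strongly favour the rarer message. Replicate reactions and additional colonies inherit that preference. How often this happens is unknown, so she must check her own material.

Question 3. What if the primers disagree, or the minority form keeps appearing?

She should sequence the genomic locus, extending many kilobases upstream, match each transcript to a copy or allele, and report every confirmed form. To learn which predominates, she should use 5′ RACE from a shared exon, which needs no gene-specific forward primer.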